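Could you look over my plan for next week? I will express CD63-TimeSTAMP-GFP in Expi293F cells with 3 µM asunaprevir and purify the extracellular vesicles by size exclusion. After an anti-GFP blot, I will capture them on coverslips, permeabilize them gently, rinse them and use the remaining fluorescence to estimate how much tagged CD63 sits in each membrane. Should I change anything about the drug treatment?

Cargo that is still tethered when vesicles are isolated can stay that way. With CD63-TimeSTAMP-Cre from Expi293F cells, production in asunaprevir leaves almost no free Cre, even after washing and days of warming. That defeats anyone who needs soluble cargo.

You are using GFP to count the membrane protein it is attached to, so you want the linker intact. Any GFP cut loose could escape during permeabilization and make you underestimate the tagged CD63. Blocking cleavage is the right choice for that measurement.

Add 3 µM asunaprevir at transfection and maintain it until harvest, for which about 48 hours is a reasonable starting point. Purify by size exclusion as planned. You can keep the drug in the buffers too, since no later step calls for cleavage. Run your anti-GFP blot to document the full-length fusion, and prepare vesicles from untransfected cells to set the imaging background. Then capture, permeabilize and image the drug-treated batch just as you proposed.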